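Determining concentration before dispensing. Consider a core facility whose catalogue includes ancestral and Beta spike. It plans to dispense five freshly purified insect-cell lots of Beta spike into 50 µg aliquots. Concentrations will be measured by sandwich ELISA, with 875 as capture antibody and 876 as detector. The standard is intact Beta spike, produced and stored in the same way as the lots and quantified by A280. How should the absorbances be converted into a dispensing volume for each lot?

A standard curve transfers to a sample when the two give the same response per unit mass. That condition can fail between variants of a protein. With this antibody pair, ancestral spike measured against Beta comes out about fourfold low and needs a standard of its own. In the present case, however, all five lots are Beta, and the standard is independently quantified Beta prepared in the same way. The ordinary single-curve procedure is correct.

First, prepare a duplicate dilution series of the standard that spans the assay's working range, together with blank wells. On the same plate, run several dilutions of each lot in duplicate, using the same diluent throughout. Protect the proteins from heat, which can damage spike and lower its reading.

Second, develop and read the plate, then fit absorbance against standard concentration. A four-parameter logistic curve is the usual choice.

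Third, select the sample wells that fall within the working range. Near either plateau, a small change in absorbance corresponds to a large change in concentration, so those wells give poor estimates. Apply the laboratory's normal limit for agreement between duplicates.

Fourth, interpolate each accepted well and multiply by its dilution factor. Average these values to obtain the stock concentration for the lot. If a 10,000-fold dilution were to read 25 ng/mL, for example, the stock would contain 250 µg/mL.

Finally, calculate the volume that holds the required mass:

aliquot volume = required mass / stock concentration.

For the illustrative stock, 50 µg divided by 250 µg/mL is 0.20 mL. The facility should read all five lots from its existing Beta curve and dispense the resulting volumes as calculated.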